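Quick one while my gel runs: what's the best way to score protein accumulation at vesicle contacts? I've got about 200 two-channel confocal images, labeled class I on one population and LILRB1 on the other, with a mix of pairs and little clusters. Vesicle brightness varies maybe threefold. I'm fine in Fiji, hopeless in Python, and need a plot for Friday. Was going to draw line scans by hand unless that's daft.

Line scans aren't daft, and they'll get you there by Friday. I'd score each contact as its intensity divided by the free rim of the same vesicle, after subtracting background. That cancels your threefold brightness variation. Trace along the membrane, since a single line across it is noisy and sensitive to placement.

- Set your rules first: both vesicles in focus, no saturated pixels, and a class I vesicle touching a LILRB1 vesicle. Choose contacts by geometry, because picking bright ones inflates the result.
- On the raw image, draw a segmented line 3 to 5 pixels wide along the contact, avoiding its ends, and press T to add it to the ROI Manager.
- Add a line of the same width along each vesicle's free rim, then a nearby background region. Always keep that order.
- Use Multi Measure to get mean intensities in both channels, save the ROIs and paste the results into a spreadsheet.
- Calculate (contact minus background) / (free rim minus background), using the class I vesicle's rim for class I and the LILRB1 vesicle's rim for LILRB1.

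With each label on only one membrane, a ratio of 1 means no accumulation. Check that each rim is dark in the other channel, because bleed-through or protein transfer raises that baseline. Two membranes carrying the same label give about 2 without any enrichment.

Score contacts between two class I vesicles as their own group. Refolded, labeled class I on nickel lipids can bind itself across a contact, so it may accumulate without LILRB1. For these, divide the contact by the sum of both free rims, all background-subtracted, so that simple overlap gives 1. Plot them beside the mixed pairs to show how much your preparation does this, using class I-only images too if you have them.

Make isolated pairs your main analysis. Score clusters separately, and only where there is clear free rim, since several contacts compete for the same protein.

Time ten images first. At two minutes each, the full set takes about seven hours, so if that's too long, use a random subset balanced across conditions and days, aiming for 30 to 50 contacts per condition. Blind the filenames if you can.

For the plot, show one dot per contact, a panel per protein and a line at 1. Overlay each independent experiment's median, and use those medians for any statistics.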